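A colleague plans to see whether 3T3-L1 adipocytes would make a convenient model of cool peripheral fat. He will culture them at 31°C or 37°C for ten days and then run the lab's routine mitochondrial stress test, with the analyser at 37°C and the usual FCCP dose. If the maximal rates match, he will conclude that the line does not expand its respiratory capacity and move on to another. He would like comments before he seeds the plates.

A difference in maximal respiration between cool-adapted and control adipocytes can depend on the temperature at which it is measured. In adipocytes derived from mouse mesenchymal stem cells, adaptation to 31°C gives a higher FCCP maximum in a 31°C assay, but no advantage in a 37°C assay. Basal respiration is about 2.5-fold higher in both. We cannot assume that 3T3-L1 cells share this behaviour, but if they do, his plan would reject a useful model.

The essential change is a second run. He should seed matched plates, each assay containing both culture groups, and measure one at 31°C and one at 37°C. Adapted cells should be compared only with controls assayed at the same temperature. The cool run acutely lowers the controls' respiration and might exaggerate the gap, so he needs to keep both results in view.

He should also titrate FCCP for each group at each temperature, because the routine dose could cap the response. Every run should finish with rotenone and antimycin, and the remaining rate should be subtracted well by well. In the stem-cell-derived adipocytes, that remainder is higher in adapted cells at 31°C and would inflate an uncorrected difference. If basal respiration comes close to the maximum, he should suspect a hidden difference before claiming that reserve has been lost.

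For independent support, he can measure the ratio of mitochondrial to nuclear DNA, test ADP-stimulated respiration in isolated mitochondria, and blot for NDUFB8, SDHB and UQCRC2. These support greater capacity if they rise together and agree with the 31°C assay, though they do not directly test whether warming hides it.

I would approve the plan with these changes. If titration reveals a gap at 37°C, he should change his dose. If both temperatures give the same answer, he can continue with one. If the gap shows only at 31°C, he should keep both and report each maximum with its assay temperature.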